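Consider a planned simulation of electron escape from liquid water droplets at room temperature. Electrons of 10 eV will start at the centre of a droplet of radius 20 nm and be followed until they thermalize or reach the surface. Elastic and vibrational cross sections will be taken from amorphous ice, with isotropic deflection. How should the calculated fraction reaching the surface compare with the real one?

The calculation assumes that collision probabilities deduced for a solid hold in its melt. Such values are obtained indirectly, so they may carry features of either the specimen or the method of deduction. Any resulting error in distance matters greatly when the answer depends on crossing a boundary.

The direction of the error cannot be reasoned out from this alone. It is a particular finding, with no established cause, that ice elastic values can make electrons lose their direction too slowly in water. Radiolysis implies a root-mean-square separation of about 7–8 nm near this energy, well inside the droplet. An overestimate of up to roughly fourfold would bring that to about 30 nm, beyond its surface. Expect the calculated fraction to be too high, possibly making an uncommon event look routine. Since evidence from different laboratories is mixed, this expectation must be tested.

Repeat the calculation with liquid-derived elastic mean free paths, using σ_el = 1/(nλ_el) and n = 33.4 nm⁻³, and sample their matching angular distributions. Merely enlarging the ice values can force agreement at 10 eV while failing elsewhere. Before quoting a fraction, run the model in bulk water and compare it with both the radiolysis separation at 8–14 eV and photoinjection distances below 2.5 eV.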